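Read a filtered catalogue hastily, and you would underestimate how often the mobile DNA elements called SVAs drag flanking sequence along when they move. Such catalogues demand a minimum length and a unique genomic match, which genuine segments can lack. Whenever admission depends on looking typical, scarcity in the output may be the filter's doing.

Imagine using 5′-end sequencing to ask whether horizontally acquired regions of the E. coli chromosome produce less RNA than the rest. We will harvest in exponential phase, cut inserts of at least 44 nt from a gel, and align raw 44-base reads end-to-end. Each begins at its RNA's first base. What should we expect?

We are comparing regions through a fixed entry requirement, and that penalises whichever holds more unusual members. As the catalogue drops small segments, this aligner drops small inserts, whose reads finish in adapter. If acquired regions yield disproportionately short products, they will appear more silent than they are. Whether they do needs checking.

The gel offers no assurance, because even after such a cut, roughly half of a library can read into the 3′ adapter. Find out how much of yours does. Remove the adapter and realign, then recover leftover reads by shortening their 5′ prefixes stepwise to a limit of 14–16 nt. For each insert length, divide the regions' share of mapped reads by their share of the genome. Confirm any difference between lengths with uniquely mapped reads, requiring adapter after the short inserts.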